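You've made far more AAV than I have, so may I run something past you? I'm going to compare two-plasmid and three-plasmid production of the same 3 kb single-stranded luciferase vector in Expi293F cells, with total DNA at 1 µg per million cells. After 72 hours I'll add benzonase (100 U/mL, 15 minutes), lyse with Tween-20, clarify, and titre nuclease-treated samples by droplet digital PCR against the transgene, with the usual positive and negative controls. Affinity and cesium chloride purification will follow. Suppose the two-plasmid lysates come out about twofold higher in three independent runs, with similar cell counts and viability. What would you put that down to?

A producer cell takes up DNA complexes during the first hours, but only a small share of that DNA reaches its nucleus. It makes vector only when the genome, rep, cap and helper functions all arrive in adequate amounts. Two plasmids make that easier than three. At fixed total mass, they also carry less backbone and change the copy numbers of each component, which can improve the balance of Rep, capsid and template.

Over the next two days, genomes are replicated and threaded into capsids. A truncated genome retaining the amplicon would count as a whole one, so the two-plasmid system could in principle be making more fragments. To explain the entire gain, however, at least half its counted genomes would have to be defective, even with a perfect comparator. Both systems package the same 3 kb cassette, well within capacity, using the same ITRs and machinery. Such a large selective defect is unlikely.

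At harvest, a packaged genome is sheltered from benzonase and Tween-20 and should reach the assay unchanged. Plasmid inside an intact cell also escapes the first 15 minutes of digestion, but lysis exposes it, and it meets nuclease again before titration. Residual plasmid would have to rival the true vector signal to produce a doubling, which would be conspicuous in a transfected, non-packaging negative control. Affinity and cesium chloride losses come later and cannot affect the lysate comparison.

The likeliest reading is a real, roughly twofold increase in packaged genomes per cell, due to better co-delivery and more favourable gene dosage. Similar counts and viability exclude simply having more surviving producers, although the titres cannot separate delivery from dosage. Purification can proceed as planned, with an alkaline gel and luciferase transduction at matched genome doses expected to show comparable integrity and potency.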